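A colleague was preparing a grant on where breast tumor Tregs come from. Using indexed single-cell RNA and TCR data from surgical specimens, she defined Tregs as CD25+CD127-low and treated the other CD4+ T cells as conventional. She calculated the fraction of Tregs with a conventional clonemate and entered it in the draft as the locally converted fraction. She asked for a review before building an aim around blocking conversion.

The estimate needs recalculating before it can support that aim. Her conventional pool includes CD25+CD127+ cells, which in breast tumors can look like activated Tregs despite their CD127. Much of the sharing may therefore connect two Treg-like populations. Pooling can even produce overlap where Tregs and CD25-negative cells share nothing.

She should keep CD25-negative, CD25+CD127-low and CD25+CD127+ cells separate. Because the supporting evidence is sparse, she should confirm in each specimen that FOXP3, CCR8, LAYN and CTLA4 distinguish the double-positive cells from CD25-negative cells and align them with Tregs.

For each patient, she should then add up the within-Treg frequencies of clones found in CD25-negative cells, and repeat this for clones found in double-positive cells. A clone can contribute to both sums, so she should identify those present in all three populations. All three pairwise Morisita–Horn similarities belong alongside these figures.

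The double-positive cells should stay in the proposal as a possible intermediate. However, even the corrected fraction measures only shared ancestry. Neither it nor pseudotime establishes which population gave rise to which.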